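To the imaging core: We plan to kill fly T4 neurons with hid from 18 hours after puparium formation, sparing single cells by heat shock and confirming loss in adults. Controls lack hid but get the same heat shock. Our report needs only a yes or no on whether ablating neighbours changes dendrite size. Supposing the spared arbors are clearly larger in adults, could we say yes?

Reply: Heat stress wouldn't explain the difference, since both groups receive it.

You would, however, be verifying a removal later than it needs to act. Whatever an intervention has yet to reach can keep working and shrink the contrast. In recently injured mouse hearts, for instance, a fibroblast activation reporter misses many activated cells, probably through lag, and they dilute the comparison from the negative side. With your timing, about half the T4 membrane signal may outlast dendrite growth, which could make neighbours seem less influential than they are.

That would undermine a null result or an estimate of their full influence. You ask only whether there is a change, and leftover neighbours would make ablated brains more like controls. So yes, clear enlargement answers your question. Keep your driver, confirm loss in adults, and send us both groups for imaging at identical settings.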